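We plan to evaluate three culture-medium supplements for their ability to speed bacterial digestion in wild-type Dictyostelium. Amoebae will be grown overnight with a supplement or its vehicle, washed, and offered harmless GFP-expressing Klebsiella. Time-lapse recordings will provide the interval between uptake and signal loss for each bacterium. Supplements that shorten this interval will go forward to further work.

Supplements will be judged against a deliberately slowed vehicle control, since the 3–5 minutes typical of sparse amoebae could conceal a benefit. Dense growth can provide this slowing, but its generality is uncertain, so vehicle cultures will first be tested at 0.7, 2, 3.5 and 5 × 10⁶/mL. The lowest density combining normal motility and uptake with a median interval of 15–20 minutes will become every arm's harvest target. Seeding will be adjusted for each arm's doubling time, because a supplement that merely restrains growth could otherwise appear to aid digestion.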